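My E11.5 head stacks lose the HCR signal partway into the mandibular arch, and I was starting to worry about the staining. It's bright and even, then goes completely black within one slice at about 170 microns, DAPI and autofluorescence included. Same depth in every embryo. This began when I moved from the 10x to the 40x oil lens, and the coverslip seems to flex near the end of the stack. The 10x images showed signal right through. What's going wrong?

Your 40x lens is almost certainly running out of working distance and pushing on the coverslip. Many 40x oil objectives reach only about 130 to 240 microns, and staining problems would cause gradual fading with DAPI largely spared. Stop those stacks, since contact can damage the lens.

Check the working distance for your objective, then rescan an affected embryo at 10x. Signal beyond 170 microns confirms that the staining is fine. Your options, in order, are these:

1. Use a longer working distance lens. A 20x or 25x multi-immersion objective with at least 0.5 mm of travel usually gives cellular resolution. Match the immersion setting to your mounting medium.
2. If you need the 40x, bisect the head or dissect off the arch and mount it directly against a #1.5 coverslip, with a spacer matched to the tissue. Any gap above the sample wastes reach.
3. For the whole arch at high resolution, cut 100 micron vibratome sections in 4% low-melting agarose. Already stained heads should work if kept dark.

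Mounting between two coverslips also lets you flip the sample and image from both sides. Set a z limit about 20 microns short of contact, and have the facility inspect the front lens. Discard slices taken while the coverslip was flexing, because their depths are unreliable.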